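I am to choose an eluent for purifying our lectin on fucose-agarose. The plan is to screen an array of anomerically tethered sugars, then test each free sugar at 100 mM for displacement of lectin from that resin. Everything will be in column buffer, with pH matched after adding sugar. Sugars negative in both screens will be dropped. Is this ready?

The obvious worry is release caused by a pH change, but the solutions will be matched.

I notice that I'll be rejecting candidates on paired results, and tests open to a common error can be wrong together. Two gene-disruption methods can both make a dispensable fly gene seem essential, possibly because their side effects look alike. With lectins, tethering and competition both miss a separate pocket that buries the anomeric hydroxyl, so a rejected sugar might bind as tightly as fucose.

Could that change my choice? Only if I needed to know about binding anywhere on the protein. An eluent has to release lectin from this resin, which is exactly what the displacement test measures. A sugar that binds elsewhere and leaves the lectin attached is still useless to me. I'll run the screens as written, drop the negatives and elute with the best displacer.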